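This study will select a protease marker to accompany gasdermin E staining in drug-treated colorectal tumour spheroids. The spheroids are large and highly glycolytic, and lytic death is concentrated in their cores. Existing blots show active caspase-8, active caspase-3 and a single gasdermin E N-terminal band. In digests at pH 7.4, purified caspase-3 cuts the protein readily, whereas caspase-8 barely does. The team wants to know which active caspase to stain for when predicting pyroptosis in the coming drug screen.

Marker selection will wait until both enzymes have been compared at the pH of the dying cells. Glycolytic cores may acidify, and caspase-8 cleavage of gasdermin E, although weak under standard conditions, improves markedly at pH 6.5. In acidified cells it appears not to need caspase-3, so the existing digests could point to the wrong marker. Support for this is limited and includes no rate constants, so we will verify it locally.

1. The primary comparison will be pH 7.4, 7.0 and 6.5, set at 37 °C and rechecked after protein addition. The buffer will contain 25 mM each of MES and HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Substrate at 2 µM, with or without 100 nM caspase-8, will be sampled at 0, 30 and 120 minutes.

2. A fragment will count only if both a caspase inhibitor and the D270A mutation abolish it at pH 6.5. Specificity controls at 6.5 and 7.4 will pair caspase-3 with gasdermin E and caspase-8 with a known substrate.

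3. Cleaved fractions, f, will be compared on one gel. Efficiency will be estimated as kcat/Km ≈ −ln(1 − f)/(E × t), where E is active enzyme concentration and t is time, provided substrate is well below Km.

4. Intracellular pH will be measured in treated cores and rims, and the digests will be repeated at those values.

5. Each caspase will be depleted separately, since their shared Asp270 site makes band size uninformative. Ammonium chloride at about 5 mM will test the contribution of acidity, although this may include effects on upstream activation.

Active caspase-8 will join the panel if it cuts at the measured pH and core cleavage requires it while persisting without caspase-3. If cleavage requires caspase-3, that marker will be retained. If regions differ, we will stain for both. The recommendation will specify the drug and pH tested.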